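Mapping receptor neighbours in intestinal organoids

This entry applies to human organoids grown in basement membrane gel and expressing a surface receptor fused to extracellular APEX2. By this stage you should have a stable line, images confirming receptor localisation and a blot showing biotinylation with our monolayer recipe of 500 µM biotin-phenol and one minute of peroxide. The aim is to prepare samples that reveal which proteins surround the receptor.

1. Image receptor and biotin together, including the surrounding gel. The monolayer recipe may label matrix micrometres away more strongly than the receptor's neighbours. Blots and omission controls cannot exclude this.
2. Include a line with a lumen-facing bait. A bait touching the gel looks correct however far the radicals travel.
3. Test 500, 50, 40, 20 and 10 µM substrate, each with 30 minutes of loading and one minute of 1 mM peroxide. This step matters most, because producing fewer radicals should keep labelling local. Alternatively, cut the reaction to 15 seconds.
4. Compute (biotin at the bait − background) / (biotin in matrix − background) per cell. Overall brightness would reward excessive labelling.
5. Adopt a condition with a high ratio, aligned peaks and repeatable signal. Verify it by microscopy before harvesting, since these starting doses come from HRP in fly tissue and their use with APEX2 rests on shared chemistry.
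6. Start over for each compartment or preparation, including organoids released from gel. The appropriate dose can shift severalfold.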